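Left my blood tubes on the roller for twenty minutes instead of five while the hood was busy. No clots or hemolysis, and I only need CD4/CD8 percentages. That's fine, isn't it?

Yes, that's fine. Twenty minutes on a roller at room temperature will not meaningfully change CD4/CD8 percentages in anticoagulated blood. Tubes routinely sit on mixers that long while waiting for analysis, and these measurements are generally stable for at least 24 hours in EDTA or heparin at room temperature.

Carry on with your usual protocol:

- If the tubes have been standing since, invert them gently 8 to 10 times just before pipetting so that you take a representative aliquot.
- Use your normal antibody amounts, incubation and lysis times, since the extra mixing calls for no adjustment.
- Gate as usual, ideally identifying lymphocytes by CD45 and side scatter, then CD3 positive cells, so that CD4-dim monocytes and CD8-positive NK cells stay out of your percentages.

There is no need to redraw or run an extra control. If your lab records handling deviations, just note the actual mixing time. Next time the hood is busy, you can leave the tubes in a rack at room temperature and mix them when you're ready.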